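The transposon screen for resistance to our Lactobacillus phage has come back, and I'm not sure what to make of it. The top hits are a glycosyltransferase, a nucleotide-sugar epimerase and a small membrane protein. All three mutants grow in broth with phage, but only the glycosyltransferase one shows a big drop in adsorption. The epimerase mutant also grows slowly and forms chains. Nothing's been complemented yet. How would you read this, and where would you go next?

The glycosyltransferase is your best receptor lead, and it probably builds or decorates a wall polysaccharide or teichoic acid that the phage binds. The membrane protein may act after attachment, perhaps in DNA entry. I'd be most cautious about the epimerase, since slow growth and chains suggest a general wall defect that could make infection inefficient without removing the receptor.

First make sure that the insertions cause the phenotypes. Phage selection readily enriches spontaneous resistance, and insertions in polysaccharide clusters are often polar. Purify each mutant away from phage, sequence it alongside the parent, and check the neighbouring genes. Independent insertions in the same gene would be strong support. The membrane protein's position matters too, as a GtrA-like gene beside the glycosyltransferase would suggest a shared glycosylation pathway.

Start complementation now, with empty-vector controls, using the native promoter or an inducible pSIP vector if it works in your strain. If the gene alone fails to restore sensitivity, try including the downstream genes. If that fails too, make a clean deletion.

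Meanwhile, spot tenfold phage dilutions on each mutant to measure efficiency of plating, because growth in broth can hide partial resistance. Repeat adsorption at an MOI of about 0.01, sampling over 30 minutes, with a cell-free control and your usual calcium, typically 10 mM. Match cultures by biomass, since chains distort colony counts. Compare free phage after direct centrifugation with free phage after a hundredfold dilution, which releases reversibly bound particles.

If the membrane protein mutant binds normally, measure infective centres and phage DNA over time. Replication with no progeny means a late block, while no replication points to entry or an early step. If the epimerase mutant plaques near normally but with small plaques, put it aside as a probable physiological effect.

I'd build the project around the glycosyltransferase. Once it complements, compare wall sugar composition and test whether purified parental walls bind phage while mutant walls don't. Include the epimerase mutant in the sugar analysis, since it might supply the transferase's substrate, and an incomplete block in supply could leave enough receptor for adsorption.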